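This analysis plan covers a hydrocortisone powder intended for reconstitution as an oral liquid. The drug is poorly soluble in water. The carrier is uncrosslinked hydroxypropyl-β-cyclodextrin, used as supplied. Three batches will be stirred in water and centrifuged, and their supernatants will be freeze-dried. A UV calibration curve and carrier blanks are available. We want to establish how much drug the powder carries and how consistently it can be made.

The usual approach is to stir in water and freeze-dry the supernatant, and its flaw is that it can badly underload an insoluble, crosslinked cyclodextrin network. Little of a hydrophobic drug dissolves to enter such a network, and loaded particles are lost in the pellet. Those carriers can do much better when soaked in concentrated ethanolic drug and filtered off.

Our carrier is uncrosslinked and dissolves in water. Its complex stays in the supernatant, and there is no solid network to collect. Ethanol would weaken the binding we need. We will therefore use aqueous complexation as planned.

1. We will dissolve a weighed amount of cyclodextrin in water and add excess hydrocortisone. A control without cyclodextrin will show how much drug dissolves unaided.

2. We will stir at a constant room temperature, protected from light, and sample daily until the dissolved concentration stops changing.

3. We will centrifuge and pass the supernatant through a 0.45 µm filter to remove remaining crystals, after checking that the membrane does not retain dissolved drug.

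4. We will freeze-dry the clear liquid, weigh the powder and store it in a desiccator.

5. We will dissolve weighed portions completely, dilute them into the calibration range and read their absorbance against a matched carrier blank. A sample spiked with a known amount of drug will check recovery.

6. We will calculate percentage loading as 100 × drug mass / carrier mass, taking carrier mass as dry product mass minus drug mass. The report will state this denominator and give each batch value, the mean and the standard deviation.

7. We will compare the product with a physical mixture of the same composition by microscopy and infrared spectroscopy, since drug content alone does not demonstrate complexation.

8. We will reconstitute each batch at the intended concentration and confirm that it stays clear and retains its dissolved drug over the intended period of use.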